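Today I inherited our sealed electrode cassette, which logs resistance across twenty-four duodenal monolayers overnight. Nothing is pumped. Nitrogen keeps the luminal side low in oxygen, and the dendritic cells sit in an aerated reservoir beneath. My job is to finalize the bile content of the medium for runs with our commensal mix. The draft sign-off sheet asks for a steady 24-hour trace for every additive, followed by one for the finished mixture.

That sheet could fail our best medium. This is still a static, hypoxic lumen, where bile and commensals can each ruin a barrier yet spare it jointly. I'll base sign-off on the finished mixture and keep single-additive traces as explanation.

I'll load 0, 2, 4 and 8 mM bile salts, with a quarter as much phosphatidylcholine, into inoculated and sterile positions, finishing with viability staining and Lucifer Yellow. Among inoculated conditions matching additive-free hypoxic positions, the dose closest to 4 mM wins. The protection isn't widely established, so I'll check it again whenever the donor or mix changes.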